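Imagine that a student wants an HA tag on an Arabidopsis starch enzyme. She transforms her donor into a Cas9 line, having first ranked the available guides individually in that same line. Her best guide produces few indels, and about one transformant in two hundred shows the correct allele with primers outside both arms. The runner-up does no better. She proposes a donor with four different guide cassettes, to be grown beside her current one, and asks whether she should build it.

When would we object to more guides? We would object if one guide were already producing a few percent precise knock-ins. In that situation, further cassettes may fail to raise cutting and can sharply reduce correct alleles, with junction bands giving no warning.

Now look at her starting point. Cutting is weak, and her precise rate is half a percent, measured across the whole allele. She has no efficient construct to spoil, and poorly targeted sites are where additional cassettes can pay off. So yes, she should build it.

She can reuse the same U6 promoter in all four cassettes, which appears to be acceptable. Until she knows the new rate, she should budget from the old one. Three divided by 0.005 gives 600 plants for a 95% chance of at least one event.

Improvement is not guaranteed, because the data are few and vary from lab to lab. Her parallel control lets her check. She compares indels, applies Fisher's exact test to the precise counts, and adopts the new donor if it delivers more.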